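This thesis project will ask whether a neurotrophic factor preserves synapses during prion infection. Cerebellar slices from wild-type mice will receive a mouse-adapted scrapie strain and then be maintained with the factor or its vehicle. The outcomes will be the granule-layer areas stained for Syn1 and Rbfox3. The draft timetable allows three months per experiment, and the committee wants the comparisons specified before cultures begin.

**Timing.** We will replace the three-month timetable with 24 weeks. In CD1 cerebellar slices carrying RML, prion load stops rising around day 77, yet marker loss is detectable only at about day 140. We expect a similar wait and will check it for our mice, strain and dose. Our bet is that the wait reflects replication at the live-animal pace, followed by weeks of lag before tissue degenerates.

**Pilot.** Two preparations will each supply infected slices, infected slices on an established anti-prion compound, and age-matched slices exposed to uninfected homogenate. We will titrate the inoculum and stain on days 84, 112, 140 and 168, keeping spares for later. Most replicates will go to days 140 and 168, our first try at a comparison window.

**Analysis.** We will average three fields per slice and compare groups of the same age. Day 168 is the provisional primary endpoint.

**Decision rule.** We will test the factor only at a harvest where the pilot shows loss and rescue. If vehicle-treated infected slices match uninfected ones, we will report protection as not assessable.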